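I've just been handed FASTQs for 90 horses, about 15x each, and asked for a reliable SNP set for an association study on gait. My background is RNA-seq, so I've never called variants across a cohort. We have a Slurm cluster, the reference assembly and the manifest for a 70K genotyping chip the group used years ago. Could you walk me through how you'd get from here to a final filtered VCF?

I'd use GATK joint calling with hard filters, keeping the chip for checking. Try three horses first to size your Slurm jobs.

1. Check and trim reads with fastp.
2. Align with BWA-MEM2, including read groups, then sort and mark duplicates. You can skip base recalibration.
3. Check coverage and sex with mosdepth.
4. Run HaplotypeCaller with -ERC GVCF as arrays by horse and chromosome, starting with 2 to 4 cores and 8 to 16 GB.
5. Run GenomicsDBImport and GenotypeGVCFs per chromosome, then concatenate.
6. Keep biallelic SNPs, removing those with QD < 2, FS > 60, SOR > 3, MQ < 40, MQRankSum < -12.5 or ReadPosRankSum < -8.
7. Set genotypes with DP < 5 or GQ < 20 to missing, then drop sites with over 10% missingness or twice the typical depth.
8. Look for Ti/Tv near 2 and retention of nearly all chip sites you called. The manifest may use EquCab2, so remap it if your reference is EquCab3.

If you already use Nextflow, nf-core/sarek automates steps 1 to 5.

For association, keep minor allele frequencies above 5% and use a mixed model such as GEMMA, since breed can confound gait. Ninety horses will only reveal large effects, and DMRT3 on chromosome 23 is your positive control if it segregates.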